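Flow cytometry controls are meant to show where real staining begins. In older marrow cultures, mast cells bind antibodies nonspecifically. A control omitting the antibodies misses this, so mast cells get counted as other lineages. Matched, irrelevant antibodies expose the error.

Removing calcium is meant to test whether it regulates a transporter. In negatively charged vesicles at low salt, this can stop even a sensor-free transporter, probably by destabilising membranes. Magnesium serves equally well. Both controls remove more than the property in question.

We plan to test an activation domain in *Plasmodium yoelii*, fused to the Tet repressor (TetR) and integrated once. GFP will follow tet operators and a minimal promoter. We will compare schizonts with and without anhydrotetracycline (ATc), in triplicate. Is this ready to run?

This comparison also withdraws a whole agent, so its generic effects will look specific.

| Removed | Credited | Also lost |
|---|---|---|
| Antibody | Antigen recognition | Nonspecific binding |
| Calcium | Sensor | Divalent ions |
| Bound fusion | Domain | Bound TetR |

An inactive domain could therefore pass. In the related *P. berghei*, TetR alone can drive repressible expression. In *P. yoelii* that is a suspicion, and one more line should settle it. Build a single-copy TetR-only line with the same locus, promoters and reporter, and confirm comparable protein levels. Measure both lines without ATc, and credit the domain only with a significant excess over TetR-only.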